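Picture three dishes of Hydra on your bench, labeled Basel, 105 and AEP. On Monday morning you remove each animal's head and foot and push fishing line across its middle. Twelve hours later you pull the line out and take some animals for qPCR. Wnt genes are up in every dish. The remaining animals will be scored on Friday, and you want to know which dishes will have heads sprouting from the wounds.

You would naturally say all three, since Wnt signaling drives head formation. But expect ectopic heads or tentacles only in Basel and 105. AEP mounts the early wound response and builds none. The evidence is limited, so check your own stock beside Basel, and judge by Friday's tentacle counts.

Now suppose you thread lengthwise to get an aboral head. Even Basel will give few or none, probably because the oral end regains its inhibitory power first. After the 12 hours, you must cut away the oral half as well.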